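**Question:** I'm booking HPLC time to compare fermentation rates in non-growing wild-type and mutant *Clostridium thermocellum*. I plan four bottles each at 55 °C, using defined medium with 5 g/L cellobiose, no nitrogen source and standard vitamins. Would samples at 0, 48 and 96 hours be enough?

**Best answer:** That schedule assumes that activity lasts in a depleted medium, where an overlooked shortage can change things between samples. The yeast *Pichia* in diluted salts can abruptly lose its secreted protein, possibly through nitrogen starvation, so a harvest sample suggests poor expression.

Your nitrogen-free cultures should stall after about 24 hours with half the cellobiose left, possibly because glycolysis needs ammonium. Averaging over idle days would make both strains look slow.

Before booking, restore urea and limit sulfur by omitting sodium sulfate and reducing cysteine tenfold to 0.01 g/L. Follow optical density through roughly one doubling, then sample from the plateau, several times daily at first. Include glucose, subtracting half its moles from cellobiose consumed to get the amount fermented. Report each interval's rate, because rates fall quickly at 55 °C.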